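An antibody assay for Gag, HIV's structural protein, is meant to track particle release from cells. Yet a drug that blocks assembly can raise the reading, probably because soluble Gag escapes and is counted too. Pelleting the particles separates the two.

Similarly, weighing a calcium precipitate is meant to give a seaweed's alginate yield. After mild extraction, other polysaccharides come down too, and sugar analysis is needed to apportion the mass. Both totals contain more than their names admit.

**Exercise**

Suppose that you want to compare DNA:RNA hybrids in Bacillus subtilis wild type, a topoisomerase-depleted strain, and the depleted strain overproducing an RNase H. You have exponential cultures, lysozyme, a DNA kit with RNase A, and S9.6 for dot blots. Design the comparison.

**Solution**

A spot also pools everything that responds, and so can exaggerate its supposed source. The counterpart of soluble Gag or stray polysaccharide is double-stranded RNA, which S9.6 binds. In E. coli it can survive kit RNase A, peak in the R-loop-prone mutant and fall with RNase HI overproduction. Suspect the same in Bacillus, where rescue could falsely certify the spot as hybrid.

Here enzymes do the separating. Treat paired 300 ng aliquots of every sample with about 2 units of RNase III, adding RNase H to one, for three hours at 37°C. Clean up and blot equally, alongside a mock digest to reveal how much RNA contributed. Count only the difference between the two enzyme-treated spots.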